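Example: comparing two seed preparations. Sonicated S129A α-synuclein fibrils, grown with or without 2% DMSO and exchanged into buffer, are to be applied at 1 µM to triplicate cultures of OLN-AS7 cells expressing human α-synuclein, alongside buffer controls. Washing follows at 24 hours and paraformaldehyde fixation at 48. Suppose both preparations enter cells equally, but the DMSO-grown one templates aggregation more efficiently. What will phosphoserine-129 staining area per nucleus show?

The obvious expectation is that better templating converts more cellular α-synuclein into phosphorylated aggregates, giving more staining with the DMSO-grown seeds. The added fibrils lack serine 129, so they contribute no phosphoserine signal themselves.

Could that substitution distort the comparison? It would have to impair recruitment of the cells' protein severely, or affect the preparations differently enough to erase their ranking. Residue 129 lies in the flexible C-terminal tail, outside the templating core, and both preparations carry the same change. Their stated difference in templating already includes any effect of it.

The expectation holds. Staining area per nucleus will be highest with DMSO-grown fibrils, lower with the other preparation, and near background with buffer.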